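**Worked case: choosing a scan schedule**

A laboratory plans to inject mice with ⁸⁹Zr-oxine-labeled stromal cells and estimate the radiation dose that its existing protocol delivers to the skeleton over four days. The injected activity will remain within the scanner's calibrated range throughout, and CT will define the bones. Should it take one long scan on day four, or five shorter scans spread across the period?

The usual worry is that decay will leave too little signal, but the activity stays within the calibrated range.

A subtler concern is that a tracer can part from its carrier and turn up where the carrier never went. Dying cells do release zirconium into bone, and homing studies suppress that false signal with deferoxamine before and during imaging.

It is false, however, only when read as cells. This laboratory wants radiation dose, and zirconium irradiates bone whether or not a cell surrounds it. Released metal belongs in the answer.

Run the existing protocol without chelator, and choose the five scans, because one endpoint cannot show how uptake changed. Integrate the activity actually present over time, without correcting back for decay, and apply standard mouse dose factors, including contributions from nearby organs.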